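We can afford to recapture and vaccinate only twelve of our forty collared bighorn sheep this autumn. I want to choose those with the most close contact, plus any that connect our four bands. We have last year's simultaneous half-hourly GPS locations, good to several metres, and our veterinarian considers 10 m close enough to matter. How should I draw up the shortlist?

Check every pair's interpolated contact rate against its raw rate before ranking anyone. Fit individual movement models, predict each minute, and count half-hours per day with any approach within 10 m. Then count daily contacts from fixes alone.

Interpolation uncovers rare bridges between bands. Yet separately fitted companions can remain artificially apart throughout a window, losing more contacts than they gain, so your most sociable sheep could slip down the ranking.

Identify candidate bridges from the predictions. Where band-mates' rates fall, rank using each version, favour sheep shortlisted by both, and flag the others as uncertain.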